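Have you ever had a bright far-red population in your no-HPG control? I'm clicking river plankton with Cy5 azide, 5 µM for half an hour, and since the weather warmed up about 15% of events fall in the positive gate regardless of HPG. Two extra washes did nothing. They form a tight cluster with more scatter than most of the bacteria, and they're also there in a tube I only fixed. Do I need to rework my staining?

Your staining is probably fine. A population that appears in a fixed-only tube is autofluorescent, and a tight, higher-scatter cluster arriving with warm weather is most likely picocyanobacteria. Their phycocyanin and allophycocyanin are excited by the red laser and emit in the Cy5 channel, so washing won't help. Small eukaryotic algae are the other candidate.

To check, run the fixed-only tube and plot the Cy5 channel against chlorophyll fluorescence (488 nm excitation, about 690 nm emission), then against orange fluorescence near 575 nm. Phycocyanin-rich cyanobacteria are very bright off the red laser with modest chlorophyll signal, while algae usually show much more chlorophyll and scatter. Orange indicates phycoerythrin, but many freshwater strains lack it, so don't rely on that alone. Your existing files may already contain these channels.

If you're after heterotrophic activity, gate on your DNA stain, exclude the pigmented cluster using pigment fluorescence and scatter, and set the Cy5 threshold on the remaining cells in the clicked no-HPG control. Apply the same gates to the HPG samples, checking that you aren't also removing large, active bacteria. Take the pigmented cells out of the denominator too, and avoid simply subtracting 15%, because their share will shift through the season.

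If the cluster won't separate cleanly, or you want to measure its HPG uptake as well, switch to a green dye such as Alexa Fluor 488 azide, where these pigments interfere much less. You'd need to replace SYBR Green, if that's your counterstain, with something like DAPI on a UV or violet laser. I'd try that before solvent extraction or bleaching, which can lose cells and leave residual pigment.

Keep both a fixed-only and a clicked no-HPG tube for each sampling date, and regate your runs back to before the warming, since those positive fractions may be inflated. Record the excluded counts as well, as they give you a picophytoplankton time series for free.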